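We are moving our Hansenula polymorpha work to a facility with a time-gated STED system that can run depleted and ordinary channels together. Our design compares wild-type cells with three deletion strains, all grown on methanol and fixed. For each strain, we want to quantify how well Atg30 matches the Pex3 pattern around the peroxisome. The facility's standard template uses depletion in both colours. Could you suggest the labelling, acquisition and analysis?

Change the template so that only Pex3 is imaged by STED. In H. polymorpha, Atg30 gives a weak, dotted STED signal even with HaloTag, the tag that outlines Pex3 clearly. The dots reveal its general location, but your comparison depends on intensity variation along the membrane, which requires more signal. Independent noise draws r towards zero. A deletion that merely reduces the amount of Atg30 could therefore look as though it separates Atg30 from Pex3.

Here is how I would run all four strains.

1. Tag Pex3 with HaloTag, which labels it more densely than SNAP-tag, and stain with silicon rhodamine.
2. Tag Atg30 with GFP.
3. Acquire Pex3 by STED and GFP in confocal mode simultaneously.
4. Fit a circle to each Pex3 ring and sample both channels along it. Make the GFP band twice the width of the Pex3 band to allow for its lower resolution.
5. Smooth the two traces with a moving average.
6. Calculate Pearson's r for every peroxisome, and show it together with Atg30 intensity, so that a dim mutant is easy to recognise.

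You will be comparing co-distribution at confocal resolution. This is a workable default chosen for image quality, and greater accuracy than dual STED has not been established.

Should the facility want to try Atg30 by STED on its gated detectors, use Pex3-SNAP with silicon rhodamine and Atg30-Halo with JF585. Image the same fixed cells twice in the background with the least Atg30, and compare the two profiles along each ring. Profiles that disagree are too noisy to correlate, while ones that agree may still be incompletely labelled.

For the main comparison, introduce Pex3-Halo and Atg30-GFP into all four backgrounds and ask the facility to save a template with one STED channel and one confocal channel.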